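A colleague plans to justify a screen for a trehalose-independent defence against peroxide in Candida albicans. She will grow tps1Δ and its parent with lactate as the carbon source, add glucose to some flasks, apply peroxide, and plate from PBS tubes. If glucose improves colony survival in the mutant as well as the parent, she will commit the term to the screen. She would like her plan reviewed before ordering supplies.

Most people would divide each stressed count by its unstressed control and add replicates until the error bars were small. That leaves the main risk untouched. This mutant loses viability in PBS after growth on lactate. The resulting survival figure is multiplied by the ratio of dilution survival in stressed cells to that in unstressed cells. If glucose changes that ratio, she could spend a term chasing protection created by handling.

I recommend a recovery check first. She should plate both strains after 20 minutes in diluent and after 20 minutes in fresh medium, covering all glucose and peroxide combinations. Since medium permits division, the parent's shortfall is the benchmark. An acceptable diluent gives counts close to medium and never leaves the mutant worse off than the parent.

A workable assay combines 1 M sorbitol, matched prototrophs and lower peroxide doses for the mutant, with dose held constant within each strain's comparison. Sorbitol still needs the recovery check. She should order supplies only if the mutant's protection appears in a diluent that passes.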